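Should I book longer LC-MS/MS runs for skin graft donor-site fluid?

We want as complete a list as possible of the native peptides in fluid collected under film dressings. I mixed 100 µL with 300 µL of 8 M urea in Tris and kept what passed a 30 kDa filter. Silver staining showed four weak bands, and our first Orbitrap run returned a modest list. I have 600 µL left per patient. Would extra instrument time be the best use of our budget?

Spend some fluid on a better extraction first. Plain urea gives poor peptide recovery through these filters, and longer runs cannot restore what was left behind.

Set up three tubes from one patient at your current volumes, using fresh urea in 10 mM Tris, pH 7.4. Keep one unchanged, bring another to 0.05% RapiGest, and bring the last to 0.1% trifluoroacetic acid. Do this ahead of filtering, because acidifying the filtrate comes too late. Wait 30 minutes at room temperature, then give them 30 minutes at 14,000 g on rinsed regenerated cellulose filters with the same cutoff. Chase each with 100 µL of its own buffer and pool.

Silver-stain about 22 µL per lane. If your four bands become a busier pattern, extraction was holding you back. Next, add 5 µL of 10% formic acid to 80 µL of each filtrate, desalt, and inject undigested. Judge the buffers on unique peptides, as protein numbers may barely move. There is too little evidence to promise a particular gain, so measure yours, then spend the remaining budget on replicates.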